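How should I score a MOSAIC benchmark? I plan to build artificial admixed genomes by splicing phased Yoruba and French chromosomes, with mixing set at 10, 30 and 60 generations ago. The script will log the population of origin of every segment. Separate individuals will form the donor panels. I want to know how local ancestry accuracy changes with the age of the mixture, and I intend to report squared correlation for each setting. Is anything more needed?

Squared correlation against your script's log is the right score. Extra diagnostics matter when MOSAIC is fitted to real people, whose true ancestry is hidden. There, Fst between inferred sources is a poor guide to expected accuracy, and one also consults Rst, which describes how differently the panels relate to the sources. Your log supplies the true ancestry at every position, so you can measure accuracy directly and need no proxy.

1. Generate several independent replicates for each age. Hold the ancestry proportions, sample size, marker set and donor panels constant, so that age is the only factor you vary.

2. Keep the individuals used for splicing out of the donor panels, as you intend. Exact copies of the target haplotypes would make the task unrealistically easy.

3. Run MOSAIC with two sources and identical settings on every replicate.

4. Put the logged ancestry and the inferred probabilities on the same positions. Match each inferred ancestry to its simulated source, since the numbering of the labels is arbitrary.

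5. For each person and position, add the two haploid probabilities of Yoruba ancestry to get an inferred dosage between zero and two. Count the true Yoruba copies from the log. Using dosages avoids penalising a simple swap of the two haplotypes.

6. Calculate the Pearson correlation between inferred and true dosage across people and positions, and square it. With two sources, scoring the French ancestry gives the same answer, so one calculation per replicate is enough.

7. Plot the mean score against generations since mixing, and show the spread among replicates so that readers can compare the age effect with simulation noise.

That plot answers your question. Run the benchmark as designed and report the measured r² for each age.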